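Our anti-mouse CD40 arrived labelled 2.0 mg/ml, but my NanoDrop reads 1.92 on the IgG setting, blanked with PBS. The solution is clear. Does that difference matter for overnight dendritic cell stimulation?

No, that difference doesn't matter. Your reading is only 4% below the label, which is within the normal variation between instruments and methods. The IgG setting also uses a generic extinction coefficient, so it won't match every antibody exactly.

Use the labelled 2.0 mg/ml for your dilutions and keep to that value across experiments. If you aim for 10 µg/ml, that is 5 µl of stock per ml of culture. Even if the NanoDrop is exactly right, the cells would get 9.6 µg/ml, and you wouldn't see the difference in an overnight stimulation. With a clear solution and such close agreement, you can go ahead and set up the cells.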